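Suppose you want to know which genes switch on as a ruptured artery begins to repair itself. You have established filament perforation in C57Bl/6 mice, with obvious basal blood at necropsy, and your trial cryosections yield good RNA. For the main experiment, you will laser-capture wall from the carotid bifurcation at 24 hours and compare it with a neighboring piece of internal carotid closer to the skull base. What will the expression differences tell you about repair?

A hasty analysis could label unbroken wall as ruptured, and might even put the real wound in the control tube. In C57Bl/6 mice, the filament usually appears to perforate the proximal intracranial internal carotid artery. That vessel turns by roughly 55 degrees just after entering the skull, and a stiff filament probably carries straight on. Sampling the bifurcation alone could miss most tears.

So begin by mapping freshly euthanized pilots with your own strain and filament. Advance about 2 mm beyond resistance. Resistance may come from the bend, or be absent, so it cannot tell you that you have reached the bifurcation. Leave the filament in, because the hole is otherwise hard to see. Open the skull laterally from the foramen magnum, remove the calvarium, and gently press the cerebellum to ease the brain from the base. Trace the filament from the carotid canal, record its exit, and cut it before removing the brain.

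In study animals, take the whole intracranial artery. The crucial cut is the proximal one, which you make under direct vision, flush with the canal's inner opening. Cut distally beyond the bifurcation, keeping a middle cerebral stump and the proximal anterior cerebral artery, because the site varies between animals.

Section from the proximal end and find a breach with intact vessel on both sides. If there is none, or it touches the cut edge, examine the stump in the skull base. If that keeps happening, consider decalcifying bone and artery together, checking first that your RNA survives. Only now should you capture the wound margin and choose comparison wall that you have confirmed is intact.

Remember that the evidence for this location is limited, the bend is an unproven cause, and the cutting landmarks lack histological validation. Map again whenever you change strain, species or device.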